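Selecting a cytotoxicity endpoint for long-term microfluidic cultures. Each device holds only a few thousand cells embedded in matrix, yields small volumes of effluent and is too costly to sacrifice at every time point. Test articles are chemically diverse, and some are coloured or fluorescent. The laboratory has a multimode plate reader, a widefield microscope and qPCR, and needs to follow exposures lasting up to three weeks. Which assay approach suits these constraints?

I would use LDH release into the effluent for routine monitoring, paired with regular imaging and a terminal cell count. A bioluminescent assay such as LDH-Glo needs only a few microlitres, is sensitive enough for a few thousand cells and avoids compound autofluorescence.

Sample at baseline, at about 6 and 24 hours, then every one to two days, since LDH decays and brief peaks are easily missed. Freeze samples in the recommended storage buffer, correct for collected volume, and express cumulative release against matched devices lysed with Triton X-100. Keep serum low and include cell-free blanks. Coloured compounds can still quench light, so spike LDH into each test article at its top concentration and dilute if recovery is poor.

LDH can miss growth arrest, and a low late reading may mean that no cells remain. Take brightfield images twice weekly, then finish with Hoechst and live/dead z-stacks, or a 3D ATP assay if fluorescence or matrix thickness prevents counting.

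If the cells can be engineered, constitutively secreted Gaussia luciferase is a good alternative for tracking viable cell mass. Resazurin is cheaper, but suits only optically clean compounds and can stress cells with repeated use. For articles that inhibit LDH, qPCR of genomic DNA in the effluent provides a fallback, provided a pilot shows that DNA escapes the matrix.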